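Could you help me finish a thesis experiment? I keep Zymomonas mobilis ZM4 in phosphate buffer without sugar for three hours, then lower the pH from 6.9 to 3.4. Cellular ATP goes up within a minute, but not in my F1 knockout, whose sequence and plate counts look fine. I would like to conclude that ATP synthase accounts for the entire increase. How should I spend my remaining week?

Spend it testing your blank. Starved F1 knockouts can be viable yet make little ATP by any route, and metabolically sound FO knockouts can still show an acid response, so "entire" may overstate things.

Repeat with ZM4 and both knockouts, giving separate portions of every starved batch acid, a mock addition or 5 mM glucose. Reject as background any knockout whose glucose response is well below ZM4's. If one passes, deduct its mock-corrected acid increase per biomass from ZM4's. Call that difference provisionally synthase-dependent and the remainder unexplained. Otherwise, claim no percentage.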